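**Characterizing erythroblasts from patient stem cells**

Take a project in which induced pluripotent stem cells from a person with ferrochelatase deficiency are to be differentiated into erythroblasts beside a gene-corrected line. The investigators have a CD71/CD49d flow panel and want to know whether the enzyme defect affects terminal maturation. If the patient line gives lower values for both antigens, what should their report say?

It should say that the antigens are lower, and withhold any verdict on maturity until the cells have been examined. Ferrochelatase completes heme synthesis, and a defect at the start of that pathway is known to set markers against morphology. In HUDEP-2 erythroblasts with mutant ALAS2, CD71 and CD49d are both diminished, suggesting older cells, whereas slides show a reduced share of mature ones.

From each harvest, run the panel and stain a slide with May-Grünwald-Giemsa. Count the cells in each morphological stage, and compare how the two measurements rank the lines.

Is this certain to reveal the true stage? No. It can be relied on to give a view of maturation that does not depend on the markers, and to show whether the two disagree. Whether they conflict in ferrochelatase deficiency is not established, which is why the panel needs validating here. Poorly hemoglobinized cells may also appear younger than they are, and concentrating on nuclear condensation is a precaution worth trying against that. The investigators should collect both measurements, print both, and tie every maturation claim to the one it came from.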